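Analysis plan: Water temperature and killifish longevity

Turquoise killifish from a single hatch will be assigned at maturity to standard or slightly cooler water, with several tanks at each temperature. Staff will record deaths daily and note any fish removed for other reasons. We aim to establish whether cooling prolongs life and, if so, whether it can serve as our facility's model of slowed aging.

This hatch will provide survival curves and a Cox hazard ratio. Its Gompertz baseline and slope estimates will be descriptive, regardless of significance. Those parameters offset each other, and a reproducible survival gain can be apportioned quite differently in the next hatch. Resampling tanks cannot reveal that variation.

We will therefore raise an independent hatch and model it separately. Cooling will qualify as slowing demographic aging only if both show comparable slope reductions. Because the concern derives from a small body of mouse work, this also tests its relevance to fish.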